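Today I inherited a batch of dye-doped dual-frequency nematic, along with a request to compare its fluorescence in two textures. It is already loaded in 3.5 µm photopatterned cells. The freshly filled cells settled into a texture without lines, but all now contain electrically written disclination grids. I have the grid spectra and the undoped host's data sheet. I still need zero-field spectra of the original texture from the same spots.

A hurried spectrum could label a mixture of textures as line-free. If I just apply low frequency and switch off, some grid may come back during acquisition, because upright alignment in the bulk does not guarantee that the network is gone.

First I will locate this doped mixture's crossover by seeing where the field's aligning effect reverses. Then comes the essential step, which is lowering the frequency from well above that value to below it, at around 8 Vrms over tens of seconds. The strong director fluctuations on the way through should tear up the lines. Surviving lines would call for a slower pass or slightly more voltage. I will stay below crossover until the cell is mostly vertical with no lines, and only then cut the drive.

I cannot assume this transfers to our blend, and it requires the line-free texture to remain lowest in free energy. I will try several cycles and inspect each relaxed spot without polarizers, rejecting any with periodic remnants before collecting spectra.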